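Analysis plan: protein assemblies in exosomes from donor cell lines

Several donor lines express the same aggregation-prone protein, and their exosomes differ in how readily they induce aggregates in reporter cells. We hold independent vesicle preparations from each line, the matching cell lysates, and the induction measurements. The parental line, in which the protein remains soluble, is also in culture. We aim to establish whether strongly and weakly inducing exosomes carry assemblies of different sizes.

The customary comparison is semi-denaturing agarose electrophoresis (SDD-AGE), but it preserves only SDS-resistant assemblies and separates small oligomers poorly. Preparations with very different oligomer content can therefore give matching lanes. Our primary analysis will use mild cross-linking before any detergent is added.

1. We will resuspend vesicles in PBS, excluding Tris and other amines, which consume the cross-linker. Inputs will be matched for target protein, whose share of total vesicle protein can vary severalfold.
2. We will combine 10 µL of intact vesicles with 5 µL of fresh 0.015% glutaraldehyde (0.005% final), incubate for 15 minutes at 37°C, and quench with 1 µL of 1 M Tris-HCl, pH 8.
3. Samples will be denatured in SDS sample buffer, separated on a 4–12% Bis-Tris gel, wet-transferred to PVDF with the gel top retained, and immunoblotted.
4. Subunit number will be estimated as apparent band mass divided by apparent monomer mass. We will compare the fractions of lane signal in monomer, discrete oligomers, and larger material across independent preparations.

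The essential control is the parental line, cross-linked both as lysate and as exosomes. Its lysate should stay monomeric, and we will titrate glutaraldehyde if it does not. Its exosomes may nevertheless smear, possibly through tight packing, so a smear alone will not count as aggregation.

Untreated aliquots will verify loading and be probed for a vesicle marker. Donor lysates (10 µg total protein) will also be cross-linked, although they can look alike when vesicles differ. One vesicle aliquot will be sonicated before cross-linking, since persisting bands argue against a confinement artifact. SDD-AGE will confirm SDS resistance.

Conclusions will be comparative, because incomplete cross-linking understates size, partners can shift bands, and large polymers stay unresolved. Evidence linking small oligomers to better seeding is thin, so we will count particles before attributing activity to size.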